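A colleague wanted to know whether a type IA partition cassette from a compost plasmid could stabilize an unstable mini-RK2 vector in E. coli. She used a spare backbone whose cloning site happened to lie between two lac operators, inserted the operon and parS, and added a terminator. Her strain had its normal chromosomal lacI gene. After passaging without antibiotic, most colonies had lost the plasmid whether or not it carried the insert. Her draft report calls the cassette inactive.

That conclusion is premature. ParB of this class binds parS and then spreads into surrounding DNA, where it can silence genes such as trfA. The resulting replication defect can hide effective partition. Her terminator offers no protection against this.

The operators could help, but only while LacI is bound to them, and a normal chromosomal gene supplies little repressor. The main omission is lacIq on the plasmid. With a functional cassette, that addition can turn retention in a small minority of cells into retention in more than half. I recommend the following repeat.

1. Inspect the map. One symmetric, high-affinity operator should lie on each side of the complete operon, its promoter, accessory genes and parS. Replace weaker operators, and ensure that oriV, trfA, the resistance marker and any reporter lie outside the pair.
2. Add lacIq to the backbones of both the cassette plasmid and the empty vector. Keep the versions lacking it, making four constructs, and confirm that the new empty vector is still rapidly lost.
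3. Use medium without IPTG or other lac inducers, which would release the repressor. Her cassette should run from its own promoter. If a later version requires IPTG, she should titrate it, because strong induction may weaken the barrier.
4. Passage three independent cultures of each construct without selection. At 0, 20 and 40 generations, spread samples on nonselective agar and divide plasmid-bearing colonies by all colonies. Verify any color scoring by replica plating.
5. Measure copy number by qPCR for all four. A drop with the cassette that is relieved by lacIq would support interference with replication.

If stabilization emerges only with lacIq, she should report an active cassette whose effect was probably masked by spreading. Experience with this design is limited, and the blockade is inferred from retention, so a second negative should be reported only as no stabilization detected in this vector and host.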